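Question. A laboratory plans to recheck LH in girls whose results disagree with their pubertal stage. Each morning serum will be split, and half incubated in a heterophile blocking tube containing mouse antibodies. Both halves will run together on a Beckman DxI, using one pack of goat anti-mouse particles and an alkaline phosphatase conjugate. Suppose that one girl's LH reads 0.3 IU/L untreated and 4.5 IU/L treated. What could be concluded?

Model answer. Pulsatile secretion cannot explain the difference, because both halves come from one draw.

However, the treatment adds something that the assay is built to bind. Whenever an additive can interact with the measuring reagents, a before-and-after difference may reflect that interaction instead of anything removed from the sample. Here, mouse antibodies meet anti-mouse particles, which probably accounts for a known upward artifact, although the mechanism is unproven. Accepting 4.5 IU/L as the unmasked value could wrongly label this girl pubertal.

Nothing can yet be concluded about her true LH. On this assay, blocking tubes leave most sera little changed but falsely raise a substantial minority, by about 2- to 40-fold. A fifteenfold jump fits that pattern.

Measure both halves on a Roche Cobas, where treatment barely shifts LH, allowing for the usual bias between platforms as estimated from untreated sera. A rise confined to Beckman suggests a tube artifact and must never be reported as corrected LH. If the untreated results also disagree beyond the usual bias, keep investigating, since a rise does not exclude interference.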